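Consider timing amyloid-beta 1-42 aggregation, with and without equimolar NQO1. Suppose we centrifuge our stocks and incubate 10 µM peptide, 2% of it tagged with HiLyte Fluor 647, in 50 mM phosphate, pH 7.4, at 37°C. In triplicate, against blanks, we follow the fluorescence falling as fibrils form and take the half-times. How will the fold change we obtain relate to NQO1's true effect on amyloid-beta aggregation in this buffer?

The dye is the first component that might do more than its job. HiLyte Fluor 647 is bulky and charged, and heavily labelled peptide can aggregate differently. Here only one molecule in fifty carries it, so nucleation and growth are dominated by unlabelled peptide. Any modest shift also occurs in both arms and largely cancels in the ratio. Distorting the fold change would require NQO1 to act mainly through the dye, which is unlikely with 10 µM protein, 9.8 µM unlabelled peptide and only 0.2 µM label.

NQO1 could also affect the readout, which depends on dyes quenching as they pack into aggregates. It carries FAD and can reduce some dyes, but that requires NADH or NADPH, and neither is supplied. Its flavin absorbs and emits well below the far-red wavelengths used. A constant change in brightness would leave the half-time of a normalized curve unchanged, and a substantial interaction should show as altered starting fluorescence.

Surfaces are the remaining consideration. Amyloid-beta adsorbs to plastic and can nucleate at interfaces, which added protein may coat. This can matter in untreated plates, but in low-binding wells without shaking, aggregation at 10 µM is mainly driven by nucleation on fibrils themselves, so coating should contribute little. Centrifugation removes large preformed aggregates, and any remaining seeds are shared when both arms come from one stock. Phosphate at pH 7.4 is a benign medium for both proteins.

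The half-time with NQO1 divided by the half-time without it should therefore be a good estimate of NQO1's true effect in this buffer, with no substantial bias expected in either direction. Each curve should be normalized between its own starting level and final plateau. The ratio describes overall aggregation at this concentration and equimolar ratio, without identifying which microscopic step NQO1 changes.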